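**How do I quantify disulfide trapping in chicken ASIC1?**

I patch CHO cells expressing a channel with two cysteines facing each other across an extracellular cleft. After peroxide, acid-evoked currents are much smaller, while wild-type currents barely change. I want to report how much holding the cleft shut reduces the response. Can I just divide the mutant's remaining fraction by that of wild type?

Your only control contains neither engineered cysteine. It therefore cannot show whether peroxide inhibits by attacking one of them individually. That loss can be large, and your division would assign all of it to trapping.

Record both single mutants with your peroxide protocol, wash, and apply 10 mM DTT for two minutes. Any excess loss over wild type that persists points to side oxidation.

Then try a gentler route on fresh cells: perfuse 1 µM copper sulfate for about 40 seconds, wash, and apply 10 mM DTT for one minute. These conditions come from a single mouse ENaC pair, so check wild-type ASIC1 first, then all three mutants. You want a change unique to the double mutant that survives washing and reverses with DTT. Also test DTT alone for two to five minutes, in case the pair is already bonded.

For each construct, take R as the fraction of blocker-sensitive current left. Report whole-cell inhibition, approximately 1 − R_double / (R_single1 × R_single2 / R_wildtype), from whichever reagent leaves the controls closest to baseline.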